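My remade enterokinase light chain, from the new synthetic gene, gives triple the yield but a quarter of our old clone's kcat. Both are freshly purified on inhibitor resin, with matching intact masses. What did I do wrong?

Possibly nothing. My best bet is that the new gene uses different codons and only part of its product is fully active, which lowers kcat if you calculate it from total protein. Codon usage and expression temperature can shift this enzyme's apparent kcat severalfold, probably through folding. Higher expression can outrun disulfide formation, and scrambled disulfides leave the mass unchanged. Binding inhibitor resin doesn't prove full activity, and acid elution can inactivate protein after it has been selected.

First, exclude an assay artefact, since a stronger stock can push you beyond the linear range. Remeasure both concentrations in the same buffer, then compare three dilutions of each with one substrate batch. Next, titrate the active sites with 4-methylumbelliferyl guanidinobenzoate and recalculate kcat per site.

If the values now agree, the new enzyme is fine but diluted with inactive protein. Elute straight into neutralising buffer and add a size exclusion step. For the next E. coli culture, compare 30 and 37 °C, and perhaps 16 to 20 °C, with about 0.1 mM IPTG. Choose by specific activity rather than yield, as cooler isn't always better for an optimised gene. If you refold, stay below about 0.1 mg/mL with reduced and oxidised glutathione. Run reducing and nonreducing gels too. Disulfide-linked multimers point to misfolding, while an extra band near 20 kDa suggests leached soybean inhibitor, if that is your ligand, and calls for fresh, well-washed resin.

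If the gap remains per active site, still compare temperatures, since sluggish molecules may also titrate. Sequence both plasmids and align their translations with each other, since the old clone may differ from the sequence you ordered. Intact mass misses transposed residues, leucine for isoleucine and, usually, glutamine for lysine or an amide for an acid. Revert any difference. If they are identical, compare kcat/Km from full substrate curves and check cleavage of a real fusion protein, because a contaminating protease could be inflating the old value.

Meanwhile, keep using the old clone. Triple the yield at a quarter of the activity gives you only three quarters as many units per culture. Compare any mutants only with a parent made from the same gene version at the same temperature.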